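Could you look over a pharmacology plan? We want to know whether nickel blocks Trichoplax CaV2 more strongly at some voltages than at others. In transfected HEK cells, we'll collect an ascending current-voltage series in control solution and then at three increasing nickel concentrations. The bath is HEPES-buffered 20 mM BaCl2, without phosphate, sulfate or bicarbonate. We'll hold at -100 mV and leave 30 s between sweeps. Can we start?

People generally worry about these metals precipitating, but you have left out the anions responsible. The weak point is that both your variables advance with the running count of stimuli. When a system gives a little less each time it is challenged, the shortfall gets attributed to whatever the experimenter was turning up.

With Ba2+ as the carrier, Trichoplax CaV2 currents fall over successive pulses with no blocker present. Your highest concentration comes last, so nickel would look too potent. The loss within each series would also deform the curves, and could mimic or conceal voltage-dependent block. The reason for it hasn't been identified, and stretching the rests to 60 s won't cure it.

Make one change before starting: take the membrane to -200 mV for 50 ms immediately before every test step, which stops the fall. Use this in the control and at all three concentrations, with no return to the holding potential between prepulse and test. Keep your 30 s interval and track the leak, because these will be long recordings and the prepulse is hard on seals. Begin adding nickel only when repeated steps to +10 mV, each with its prepulse, give a level baseline.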